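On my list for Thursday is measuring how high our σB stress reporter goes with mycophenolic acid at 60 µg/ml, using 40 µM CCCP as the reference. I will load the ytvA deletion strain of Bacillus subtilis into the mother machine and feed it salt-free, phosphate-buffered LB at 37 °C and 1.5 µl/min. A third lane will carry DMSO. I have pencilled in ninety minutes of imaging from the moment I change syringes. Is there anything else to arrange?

I need the microscope overnight. At this flow, the tubing alone can use up nearly an hour. After that, mycophenolic acid takes about three hours to bring this strain's reporter halfway to its sustained maximum in the mother machine. My ninety minutes would show hardly any of it.

Thursday becomes a pilot. I will clock drug arrival with dye, then image every ten minutes for ten hours or more. Six to eight hours is only my guess for the plateau. I will score mycophenolic acid wherever it actually flattens, and CCCP at its brief early peak.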